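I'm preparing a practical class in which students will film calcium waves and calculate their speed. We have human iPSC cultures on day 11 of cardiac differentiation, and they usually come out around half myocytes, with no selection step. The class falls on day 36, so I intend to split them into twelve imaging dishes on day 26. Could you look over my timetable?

Bring the split forward to day 15, provided coordinated beating has begun, and maintain the cells in the imaging dishes until class. Anywhere within days 12-18 is suitable, with at least 10 days before filming. Unselected cardiomyocytes lifted after about day 20 often form poorly linked clumps, so your students could get beating dishes with no clean wavefront to measure.

That boundary has been examined in few lines. Pace a spare dish beforehand at 60 and 100 bpm, and check that every stimulus launches one continuous wave.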